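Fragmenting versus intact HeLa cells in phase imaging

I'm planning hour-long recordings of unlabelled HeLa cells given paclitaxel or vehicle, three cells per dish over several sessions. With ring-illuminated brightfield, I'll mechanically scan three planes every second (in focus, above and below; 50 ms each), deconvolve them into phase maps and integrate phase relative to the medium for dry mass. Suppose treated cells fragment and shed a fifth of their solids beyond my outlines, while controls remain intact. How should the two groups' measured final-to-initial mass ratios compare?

I picture a cell spending an hour on the stage. Provided its medium stays warm and buffered, modest visible light and small focus movements should disturb it little. A control adds roughly 3% to its mass in that time. A treated cell blebs and breaks up, and whatever crosses my outline stops contributing to integrated phase. Blebs generally develop over seconds to tens of seconds, so movement between closely spaced exposures should mostly add local noise.

Could background drift imitate or hide the loss? A cell of roughly 300 pg covering 1,000 µm² has a mean optical path excess of about 55 nm. Erasing a fifth would need an error of about 11 nm across the whole outline, relative to the neighboring medium. Each map comes from nearly simultaneous frames and is referenced to that medium, so uniform drift cancels. Residual unevenness could contribute several percent, but is unlikely to be that large or to follow treatment. I would keep shed debris out of the reference region.

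I also wonder about shape, since a dying cell retracts and thickens. Redistributing solids preserves true integrated phase, although reconstruction can be imperfect for rounded cells. Their low index contrast and the annular illumination's good transfer of broad features make me expect some bias in the exact percentage, with the loss still visible.

I therefore expect final-to-initial ratios near 0.8 for treated cells and 1.0, or slightly above, for controls. The treated ratio should be about 20% lower, reflecting solids leaving the outlines.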